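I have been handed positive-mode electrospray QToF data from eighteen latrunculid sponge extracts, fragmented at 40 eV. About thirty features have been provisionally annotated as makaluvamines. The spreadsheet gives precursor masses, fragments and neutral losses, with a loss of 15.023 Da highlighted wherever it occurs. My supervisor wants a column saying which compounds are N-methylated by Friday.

First I must set that highlighting aside and compare each feature with its unmethylated parent. Makaluvamine I has no methyl group, yet it loses both •CH₃ and CH₄ at this energy, apparently because the core rearranges. A narrower mass window won't help me, since the lost formula is the same either way.

After checking mass bias on known compounds, I'll look for the HCN and CH₃NO losses that suggest unbranched makaluvamines. Then I need an extra 14.0157 Da in both the precursor and the fragments that keep the core, so that m/z 188.0818 becomes 202.0975. I should also ask whether that carbon could be O-methyl, S-methyl or a piece of side chain.

Where formula and fragments agree, or an N-methyl reference spectrum matches, I'll enter "putative N-methyl". Evidence for a methyl-free structure earns "putatively unmethylated", highlighted or not. The rest stay unassigned.

This isn't a validated classifier, so I'll inject makaluvamines I and A to see that it separates them here. Methyl positions must wait for NMR or a standard matching in retention time and spectrum.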